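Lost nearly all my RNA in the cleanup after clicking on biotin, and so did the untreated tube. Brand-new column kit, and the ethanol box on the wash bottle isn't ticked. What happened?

Almost certainly the ethanol was never added to the wash buffer. It ships as a concentrate, and without ethanol it releases RNA from the silica, so your sample left with the wash. That also explains the untreated tube.

Add the volume of 96 to 100% ethanol printed on the bottle, mix and tick the box. If someone might have added it already, compare the liquid level with an unopened bottle or make up a fresh one. Test a microgram of spare RNA before risking samples, expecting roughly 80% back. If that fails, check that you also added the specified alcohol at the binding step and that the kit retains RNA of your size.

If you still have the wash flow-through, you may be able to rescue it. Add glycogen, 0.1 volume of 3 M sodium acetate and 2.5 to 3 volumes of ethanol, chill for an hour, spin hard for 30 minutes and wash with 75% ethanol. Otherwise, repeat the click and keep every flow-through until you've measured the yield.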